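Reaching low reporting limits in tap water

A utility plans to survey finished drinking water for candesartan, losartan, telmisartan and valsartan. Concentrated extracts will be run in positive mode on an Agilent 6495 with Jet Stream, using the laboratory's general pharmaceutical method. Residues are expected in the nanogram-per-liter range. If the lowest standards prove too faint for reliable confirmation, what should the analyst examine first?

Read the mobile phase label first. If it says 0.1% formic acid, the method may be giving away an order of magnitude in signal. On one 6495 with Jet Stream at least, replacing that additive with 1 mM ammonium fluoride raises the [M+H]+ response of most sartans about tenfold. Seeking the same increase by extracting ten times more water takes longer and concentrates interferences too.

1. Make fresh mobile phase containing 37 mg/L ammonium fluoride and no formic acid. The salt is toxic and forms hydrofluoric acid when acidified, so segregate the waste. Check the column maker's guidance before use.
2. Spike a tap water extract with each target at 5–10 ng/mL. A real extract is needed because tenfold lower quantification limits have not been demonstrated in actual samples.
3. Broaden the acquisition windows, so that a peak that moves is not mistaken for one that has vanished.
4. Inject 2 µL three times under the existing formic acid conditions.
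5. Flush the lines and column, equilibrate with fluoride and repeat the three injections. Retain the same column, gradient and source settings, so that any difference belongs to the additive.
6. Tabulate peak area and signal-to-noise for the weaker transition of every drug. Give priority to the compounds closest to failing their reporting limits.
7. Run low solvent standards with fluoride. Expect quantification down to a few tenths of a ng/mL from 2 µL. If performance is much poorer, inspect the standards, source cleanliness and tune.

Go back to formic acid if the limiting compounds gain nothing in signal-to-noise. If they improve, adopt ammonium fluoride and set the survey's reporting limits from spiked tap water taken through the entire extraction.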